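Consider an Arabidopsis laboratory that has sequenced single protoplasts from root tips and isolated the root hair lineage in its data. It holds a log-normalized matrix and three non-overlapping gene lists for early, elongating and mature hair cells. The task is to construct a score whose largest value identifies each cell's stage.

Write expression as gene mean plus cell-specific deviation. Then marker minus controls = difference in means + difference in deviations. The first term is an offset, which the wide top bin of `score_genes` can make large enough for one stage to win everywhere.

Cancelling it requires matched means, giving Adjusted Neighborhood Scoring, the appropriate default. Sort genes by pooled mean, dropping markers among the unmatchable top 50. Excluding the list's own genes, select each marker's 100-gene consecutive window with the nearest average. Assign stages by the largest score, where score = mean over markers of (marker expression − mean window expression).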